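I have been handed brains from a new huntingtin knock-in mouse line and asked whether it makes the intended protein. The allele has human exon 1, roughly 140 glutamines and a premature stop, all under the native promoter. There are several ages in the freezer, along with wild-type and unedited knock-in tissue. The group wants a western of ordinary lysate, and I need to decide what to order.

My first instinct is 1C2, given all those glutamines. However, it can miss a scarce exon 1-sized product, so an empty lane would settle nothing. I will order mEM48, after confirming that its epitope following the proline-rich region is intact, and titrate from 1:50. I also need nitrocellulose, since this fragment can be lost on PVDF.

I will sonicate two- to four-month-old tissue in RIPA with protease inhibitors and run it uncleared on 4-12% Tris-glycine. Transferring the stack will let mEM48 show aggregates as well.

Where should the soluble band be? I expect roughly 50 kDa, even if the allele encodes something considerably longer. On Tris-acetate it could approach 100 kDa, so I must borrow repeat-matched exon 1 transgenic lysate as a landmark. Wild type will expose IgG heavy chain, and the unedited line will show which larger species have gone. Only sequencing will establish the truncation site.

These choices have not worked equally well for everyone. I will compare antibodies and membranes on spare control lysate first.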